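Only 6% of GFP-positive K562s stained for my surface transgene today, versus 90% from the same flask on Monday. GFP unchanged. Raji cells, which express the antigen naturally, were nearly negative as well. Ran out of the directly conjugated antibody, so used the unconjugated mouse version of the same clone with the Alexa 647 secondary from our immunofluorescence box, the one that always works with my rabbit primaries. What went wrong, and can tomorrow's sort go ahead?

Almost certainly, the secondary is the wrong species. One that works with your rabbit primaries is anti-rabbit, so it won't properly detect a mouse antibody. The failed Raji control points to the stain, and unchanged GFP suggests your K562s are fine. Check the secondary's label to confirm.

Keep tomorrow's booking, provided a quick test works first. Borrow an Alexa 647 anti-mouse secondary that recognizes your primary's isotype, or some of the original conjugate. Stain Raji, your transduced K562s and parental K562s, and include a secondary-only tube. Use human Fc block for 10 minutes, since both lines carry Fc receptors, then add primary at the recommended concentration (typically 1 to 10 µg/mL) for 30 minutes on ice. Wash twice, add secondary at about 2 to 4 µg/mL for 20 to 30 minutes on ice in the dark, and wash twice again.

If Raji is clearly positive and your GFP-positive cells are back near 90%, go ahead. Set fresh gates, because indirect staining changes both brightness and background. Use clean aliquots for the sort, as shared immunofluorescence reagents are rarely sterile.

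If Raji stays negative with the correct secondary, suspect the unconjugated primary's dilution or condition, and try a short titration or another vial. Failing that, sorting on GFP alone should give about 90% antigen-positive cells, judging by Monday. Postpone only if you need higher purity or a defined surface expression level.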